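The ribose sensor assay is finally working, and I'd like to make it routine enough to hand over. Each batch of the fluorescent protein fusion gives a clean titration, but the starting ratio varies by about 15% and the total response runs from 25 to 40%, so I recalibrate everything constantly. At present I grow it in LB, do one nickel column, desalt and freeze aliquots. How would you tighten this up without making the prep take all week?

I'd start by washing out bound ribose. These sensors can carry it over from the culture, and one desalting step may leave enough to shift the starting ratio and shrink the response. Wash the loaded nickel column slowly with 30 to 50 column volumes, including a couple of ten-minute pauses, then dialyze overnight against two changes of buffer.

Uneven chromophore maturation and proteolysis are the next suspects. Fix the expression conditions, for example 0.2 mM IPTG at an OD600 of 0.6 and 20 hours at 20 °C with good aeration. Lyse cold with protease inhibitors. The overnight dialysis also gives maturation more time.

Your old batches can tell you which matters. If their saturated ratios agree and only the starting ratios differ, carryover is likely, and dialysis should restore the range. If it doesn't, a more slowly released ligand is possible, so see whether a variant with a weakened pocket gives a steadier baseline, allowing for the extra ribose it needs to saturate. If both ratios differ, compare the two chromophore absorbance peaks and run an unboiled sample on a gel for fluorescence imaging. Fragments justify adding gel filtration or a Strep tag opposite the His tag.

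For the handover, make one large pooled batch, snap-freeze single-use aliquots at -80 °C, and calibrate it fully once. Fix the pH, chloride, temperature and reader gain. Each plate then needs only zero, saturating and midpoint ribose controls, with limits such as an apparent midpoint concentration within 20% of the reference.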